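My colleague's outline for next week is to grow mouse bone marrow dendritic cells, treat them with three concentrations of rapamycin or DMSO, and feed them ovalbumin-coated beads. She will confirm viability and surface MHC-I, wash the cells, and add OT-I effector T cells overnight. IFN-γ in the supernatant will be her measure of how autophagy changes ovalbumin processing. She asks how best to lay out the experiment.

The main thing to add is a minimal peptide arm at every drug concentration. IFN-γ depends on everything from uptake to T-cell function, so beads alone cannot assign a change to processing.

In human EBV-transformed B cells and T2 cells, rapamycin treatment lowers the IFN-γ elicited from cloned T cells despite extensive washing, even with peptide that needs no processing. Early viability, uptake and MHC-I look normal, so checks like hers would miss it. A step shared by both antigens is probably suppressed. Primary mouse cells may behave differently, which makes this a risk to test, as follows.

1. Pilot rapamycin against DMSO with a subsaturating dose of the minimal OT-I peptide and the planned wash. If IFN-γ holds steady, general suppression is unlikely under these conditions.

2. Titrate peptide and beads to similar responses below the plateau, since saturating peptide could hide a loss. Run them side by side at each drug concentration. This reveals suppression without removing it.

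3. Divide the treated bead response by the DMSO bead response, and the treated peptide response by the DMSO peptide response. Compare those ratios directly, and measure bead uptake with and without drug.

4. If the peptide response falls and she wants to locate the problem, set up untreated, peptide-loaded dendritic cells with T cells. Add the usual number of washed, antigen-free dendritic cells pretreated with either rapamycin or DMSO. A fall with the rapamycin-treated additions points to drug carryover or another transferable factor. No fall suggests that treated cells are poorer stimulators, though it leaves open drug transfer during direct contact.

I would approve the plan with the peptide arm included. She should pursue a processing effect only where the two ratios differ and uptake does not account for the gap.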